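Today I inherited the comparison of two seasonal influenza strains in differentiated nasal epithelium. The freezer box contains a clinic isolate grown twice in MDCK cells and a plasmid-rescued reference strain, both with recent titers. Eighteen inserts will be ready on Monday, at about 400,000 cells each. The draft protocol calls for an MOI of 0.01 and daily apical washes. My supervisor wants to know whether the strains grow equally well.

Even two passages could leave interfering particles that the titer doesn't count, making the isolate look unfit at 0.01. I'll therefore spread my inserts across 0.001, 0.01 and 0.1, three per strain at each. That means 400, 4,000 and 40,000 infectious units. I'm committing to 0.001 as the main test. Matching curves there, with an isolate deficit higher up, would point to the stock, whereas a gap throughout would support a strain difference. The basis for that low dose is slim, so I'd confirm with a separately prepared stock.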